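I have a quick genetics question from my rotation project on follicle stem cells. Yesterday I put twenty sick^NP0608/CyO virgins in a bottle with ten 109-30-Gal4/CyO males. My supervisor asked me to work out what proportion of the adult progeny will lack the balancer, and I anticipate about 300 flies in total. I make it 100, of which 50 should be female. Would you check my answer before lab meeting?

Tell your supervisor to expect about zero. Your arithmetic suits a harmless driver, but 109-30-Gal4 is an insertion in *sickie* (*sick*) that fails to complement the lethal sick^NP0608 allele.

Redraw the cross with the driver labeled as a *sick* mutation. A quarter of the zygotes are CyO/CyO and die. Another quarter are 109-30-Gal4/sick^NP0608, have no normal copy of the gene, and are also expected to die before adulthood. The remaining half carry one insertion over CyO, and these curly flies will fill your bottle. A second bottle would give you more of the same.

Remove the parents before their offspring emerge, then score the whole brood, including late arrivals. If all 300 are curly, report an approximate 95% upper limit of 3/300, or 1%, for the unbalanced class. Verify the genotype of any apparent exception. Rare survivors remain possible, as the original observation gave no progeny numbers.

If your aim is to study stem cells lacking *sick*, propose RNAi restricted to adults or marked clones, with the same driver in your controls.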